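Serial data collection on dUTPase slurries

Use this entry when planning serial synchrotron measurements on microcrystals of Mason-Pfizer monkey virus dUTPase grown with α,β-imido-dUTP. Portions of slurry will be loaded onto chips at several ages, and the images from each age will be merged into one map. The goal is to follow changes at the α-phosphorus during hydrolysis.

A merged map averages substrate and product sites, so reading it requires the right product pose. In conventional co-crystals of this pair, fully aged dUMP fills the extra peak seen near the α-phosphorus at partial reaction, and soaked dUMP does not. Merging microcrystals offers no protection against choosing the wrong reference.

1. Reserve part of the original slurry, so that the reference shares its growth conditions. Do not replace it with a dUMP soak or a natural dUTP premix, since both give the pose that misses the peak.
2. Hold that portion for longer than 4 days, because the analogue reacts slowly.
3. Collect an endpoint dataset and confirm that omit density for the β- and γ-phosphates is gone. Excess analogue can keep substrate visible in old crystals.
4. Overlay the endpoint on the earlier maps to verify that its oxygen fills any extra peak in your microcrystals.
5. Take q from the leaving group at each age, because that density tracks intact substrate. Refine substrate at q and endpoint product at 1 − q before considering pentacovalent phosphorus.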